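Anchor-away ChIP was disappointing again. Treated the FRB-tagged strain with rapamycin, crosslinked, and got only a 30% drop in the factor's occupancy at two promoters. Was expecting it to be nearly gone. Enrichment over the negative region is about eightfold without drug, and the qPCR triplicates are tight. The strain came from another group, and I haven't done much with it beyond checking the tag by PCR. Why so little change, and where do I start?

My best bet is that the factor isn't leaving the nucleus efficiently, and I'd start by verifying the strain. A tag PCR says nothing about the rest of the system, and eightfold enrichment is enough to see a much larger drop.

The likely causes, in order, are these:

1. The background is wrong or incomplete. A nuclear factor normally needs the RPL13A-2xFKBP12 anchor, fpr1 deleted so that free Fpr1 doesn't compete, and tor1-1 for rapamycin resistance. Check both the anchor and the deletion by PCR, sequence tor1-1, and confirm that no untagged copy of your gene remains. If anything is wrong, retag in a verified parent.
2. The treatment is too weak or short. Use fresh rapamycin at 1 µg/ml from a 1 mg/ml DMSO stock, and sample at 0, 30, 60 and 90 minutes. Keep the drug present until crosslinking.
3. The factor resists anchoring. Stably bound proteins can leave slowly, and FRB may be inaccessible or clipped off. Check the fusion's size by western, and try tagging the other end.
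4. The remaining signal is background. Highly transcribed regions can give spurious enrichment that a silent negative region won't reveal. Include an untagged strain if you ChIP the tag, or a deletion, if viable, for a native antibody.

The quickest first test is to spot the strain on plates with and without 1 µg/ml rapamycin, alongside the anchor-away parent and an ordinary wild type. The parent should grow on drug and the wild type shouldn't. Your strain should die if the factor is essential, or otherwise resemble its deletion. Death alone could also mean that tor1-1 is missing.

Before another ChIP, follow localization through the time course, using GFP if the tag includes it or immunofluorescence otherwise. Persistent nuclear signal points to the first three causes, while a cleared nucleus suggests background or a small, tightly bound pool. If a verified strain still won't deplete, switch to an auxin-inducible degron.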